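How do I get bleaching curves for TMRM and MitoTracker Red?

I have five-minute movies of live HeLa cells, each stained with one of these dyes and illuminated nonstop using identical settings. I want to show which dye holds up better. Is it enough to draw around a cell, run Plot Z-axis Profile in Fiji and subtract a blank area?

That alone can pick the wrong winner. Illuminated mitochondria may shed dye into the endoplasmic reticulum, where your selection still counts it. The trace can even rise at first.

Keep that plot, but add one restricted to mitochondria. Auto-threshold a lightly smoothed copy separately at every time point, verify that the selections follow only mitochondria, including faint ones, and measure the original pixels. Compare dyes on background-corrected mean intensity relative to its starting value. A whole-cell trace sitting higher suggests escape. Also track off-target fluorescence and tubule width, each on its own graph.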